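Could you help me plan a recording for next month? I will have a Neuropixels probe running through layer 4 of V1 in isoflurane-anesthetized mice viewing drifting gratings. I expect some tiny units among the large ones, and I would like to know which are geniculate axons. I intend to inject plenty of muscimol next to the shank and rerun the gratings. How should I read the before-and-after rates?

Read them against the neighboring cells. At high doses, expect axons to shed about 80% of their firing on average while cortical neurons go almost quiet, so insisting on preserved rates would throw out real axons. Not every lab gets this result, so measure the decline on your rig.

Begin by marking units with a slow, spatially broad second waveform peak. Call those that continue spiking amid quiet neighbors putative axons. Then, with the cortex still suppressed, inject tetrodotoxin into the dorsal lateral geniculate and accept the ones whose remaining spikes all but vanish.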